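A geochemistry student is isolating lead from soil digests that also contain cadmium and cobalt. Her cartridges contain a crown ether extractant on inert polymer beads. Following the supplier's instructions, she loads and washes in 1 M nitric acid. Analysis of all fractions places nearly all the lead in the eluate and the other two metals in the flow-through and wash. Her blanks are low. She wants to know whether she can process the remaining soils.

**1. When can a clean lead separation mislead?**

It can mislead when offered as proof of aptamer recognition. DNA sorbents can retain lead regardless of sequence, so they need a medium that suppresses this, such as magnesium chloride, and a control DNA cartridge.

**2. Does that concern apply here?**

No. Her extractant is a crown ether, so there is no DNA backbone to bind metals and no sequence claim to test.

**3. What should she do?**

She should accept the separation and continue in the supplier's nitric acid, with her usual blanks and recovery checks.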